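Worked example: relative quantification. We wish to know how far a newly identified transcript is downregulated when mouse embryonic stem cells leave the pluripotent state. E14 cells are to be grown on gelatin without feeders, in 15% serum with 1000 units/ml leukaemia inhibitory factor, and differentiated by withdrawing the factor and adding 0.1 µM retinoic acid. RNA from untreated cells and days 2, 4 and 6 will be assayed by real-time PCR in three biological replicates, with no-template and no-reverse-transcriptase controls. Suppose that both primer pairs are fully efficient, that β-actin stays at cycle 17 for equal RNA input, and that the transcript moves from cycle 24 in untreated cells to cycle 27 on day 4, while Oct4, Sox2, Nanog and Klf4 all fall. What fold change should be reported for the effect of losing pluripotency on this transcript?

I start with the cycle differences. The transcript sits 7 cycles behind β-actin in untreated cells and 10 behind on day 4, so ΔΔCt is 3, which at full efficiency leaves one eighth of the starting level. β-actin can shift during differentiation, but here it holds at cycle 17 for equal RNA input, so I have no reason to distrust the normalisation.

Could I be seeing a response to retinoic acid itself, independent of differentiation? To change my reading, that would have to explain much of the fall, in a transcript that would otherwise stay high as the cells left pluripotency. It is possible, but the best-established direct action of ligand-bound retinoic acid receptors is rapid gene activation. A decline measured after four days, with leukaemia inhibitory factor withdrawn and Oct4, Sox2, Nanog and Klf4 all falling, is more simply explained by the change in cell state. I would want a second differentiation route before claiming the same magnitude in every lineage, but I do not need one to report this comparison.

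I would report an eightfold downregulation, meaning relative expression of 0.125 or an 87.5% decrease, on day 4 of differentiation induced by factor withdrawal and retinoic acid, normalised to β-actin and relative to undifferentiated cells.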